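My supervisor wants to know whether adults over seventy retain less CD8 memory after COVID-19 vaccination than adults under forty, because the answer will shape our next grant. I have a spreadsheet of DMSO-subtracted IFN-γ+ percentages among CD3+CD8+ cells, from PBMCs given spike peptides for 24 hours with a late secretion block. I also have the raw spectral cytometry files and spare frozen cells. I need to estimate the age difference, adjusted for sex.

Before fitting anything, I must rebuild the CD8 gate without MAIT and γδ cells. A day is long enough for IFN-γ from memory cells to activate both as bystanders. That signal depends on peptide, so it survived the DMSO subtraction, and a CD69 requirement would retain it too.

MAIT cells are mostly CD8+ and tend to decline with age, so they could manufacture my age effect. With f as their share of the gate, apparent response = (1 − f) × conventional response + f × MAIT response. Suppose everyone's true response were 0.3% and a tenth of MAIT cells responded. Someone with 6% MAIT cells would read about 0.9%, and someone with 1% about 0.4%.

From live CD3+ singlets I will remove TCRγδ+ and Vα7.2+CD161-high events, recalculate IFN-γ+ frequency among the remaining CD8 cells, and subtract DMSO gated likewise. I will check that MAIT frequencies match between paired wells, in case marker loss lets some through. If the files lack these markers, I will stimulate the spare cells for eight hours. Only then will I model age and sex.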